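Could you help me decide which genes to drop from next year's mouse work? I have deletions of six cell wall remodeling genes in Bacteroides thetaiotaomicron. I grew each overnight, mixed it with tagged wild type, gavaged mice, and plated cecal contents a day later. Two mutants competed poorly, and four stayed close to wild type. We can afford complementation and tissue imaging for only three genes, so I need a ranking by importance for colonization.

Some cell wall mutants are misshapen while growing but look normal in stationary phase, so an overnight dose can make a defect of tens of fold appear smaller than twofold. Your strongest candidate could be among the four you would discard. The evidence for this masking is narrow, so check your own strains before ranking them.

Image all six mutants and wild type in both phases in your dosing medium. Give priority for retesting to those whose shape or bile tolerance changes with phase.

Compete each in two groups of mice, one receiving both strains in stationary phase and the other receiving both in exponential phase. Time harvests from each strain's growth curve, and match viable doses by plating. For every mouse, divide the recovered mutant to wild-type ratio by the plated ratio of its own inoculum. Compare the logs of these competitive indices between groups, and run the same mixtures in broth to identify general growth costs.

Then rank the genes with both indices in view. A gene is a reasonable one to drop when both are near one.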